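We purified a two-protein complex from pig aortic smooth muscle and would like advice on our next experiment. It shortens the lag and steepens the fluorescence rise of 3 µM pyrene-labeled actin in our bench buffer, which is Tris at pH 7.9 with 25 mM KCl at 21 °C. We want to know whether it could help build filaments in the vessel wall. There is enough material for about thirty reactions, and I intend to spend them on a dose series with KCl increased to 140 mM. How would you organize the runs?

Move the temperature and pH to cellular values in the same experiment in which you raise the salt. Extra KCl screens electrostatic contacts, whereas warmth and neutral pH favor actin assembly. Your proposed series imposes the handicap without the help, so it could use up your complex on a false negative.

1. Prepare 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, buffered with MOPS adjusted to pH 7.0 at 37 °C. Tris is less convenient because it loses about 0.03 pH units per degree of warming. Prewarm the solutions and confirm 37 °C with a probe in the cuvette.
2. Try actin by itself at 1.5–2.5 µM, which costs no complex. It will assemble faster than you are used to, so reduce it until the lag is measurable.
3. Record actin alone, each subunit if separable, and a low micromolar titration of the complex. Express each maximum slope as a multiple of the actin-only slope in identical conditions.
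4. Reserve a few reactions for 25 mM KCl, pH 7.8 and 20 °C. These establish that the thawed complex still works, which filament seeds cannot do. If both conditions fail, investigate the preparation and its activation state.
5. If the warm reactions show stimulation, step KCl toward 150 mM while holding temperature and pH fixed.
6. Count filaments by TIRF microscopy to confirm nucleation. Assess capping separately by elongation from about 100 pM spectrin-actin seeds, since it may tolerate more salt.
7. Include profilin before drawing conclusions about the vessel wall, as it can strongly suppress nucleation.

The basis for expecting recovery is narrow, resting on constitutively active talin and vinculin at up to 100 mM KCl. Your complex may behave differently, and steps 3 and 4 together will tell you.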